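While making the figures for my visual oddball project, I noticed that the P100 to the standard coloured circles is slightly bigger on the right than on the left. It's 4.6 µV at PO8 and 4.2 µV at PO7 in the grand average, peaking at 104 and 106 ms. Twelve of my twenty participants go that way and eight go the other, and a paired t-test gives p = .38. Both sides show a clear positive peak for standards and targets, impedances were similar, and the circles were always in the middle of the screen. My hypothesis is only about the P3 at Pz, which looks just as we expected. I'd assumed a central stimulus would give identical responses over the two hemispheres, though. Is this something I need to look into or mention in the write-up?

No, nothing is wrong, and you don't need to look into it. A 0.4 µV difference with p = .38 and a 12 to 8 split is just what ordinary variation between people looks like. The 2 ms latency difference is also negligible, and is only one sample if you recorded at 500 Hz.

A central stimulus reaches both hemispheres, but that doesn't make the scalp responses identical. The visual cortex is folded differently on each side, and skull thickness and cap position vary slightly, so most people show some asymmetry. Clear peaks on both sides at the expected latency are a good sign that your recording worked.

It has no bearing on your P3 hypothesis at Pz, so you can leave it out of the write-up. If your figure shows both channels and you'd like to describe them, you could write, "Standards elicited a clear bilateral P100, peaking at approximately 105 ms at PO7 and PO8." Just avoid claiming that the hemispheres were equivalent, since a nonsignificant test doesn't establish that.

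Plot the two channels on the same scale, or average them into one trace, and carry on with the P3 results.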